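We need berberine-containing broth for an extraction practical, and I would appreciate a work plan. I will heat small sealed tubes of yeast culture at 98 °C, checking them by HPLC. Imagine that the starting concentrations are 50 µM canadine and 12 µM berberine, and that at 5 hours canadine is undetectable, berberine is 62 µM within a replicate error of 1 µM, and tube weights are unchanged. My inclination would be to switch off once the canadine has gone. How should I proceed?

With those readings, switching off is the right call. In yeast broth, canadine often disappears many hours before berberine finishes forming, and an early stop can then forfeit about three quarters of the product. That requires a gap between the canadine consumed and the berberine gained. In your example berberine rises by 50 µM, exactly the amount of canadine available, so there is no gap for longer heating to close.

You can run this as an ordinary same-day preparation.

1. Prepare standards for both alkaloids in molar units. Take the berberine curve to at least 62 µM, the sum of the two starting concentrations, so that the final reading falls within it.

2. Mix the culture well and assay an unheated portion. Record canadine as S0 and berberine as P0.

3. Dispense equal volumes into matching tubes, leaving the same air space in each. Seal and weigh them, then place them at 98 °C.

4. At 5 hours, cool a few replicates and weigh them again. Unchanged weights mean that the concentrations need no correction for evaporation.

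5. Measure the remaining canadine, S, and total berberine, P. Net yield is (P − P0)/S0, which here is (62 − 12)/50, or 100%. Unaccounted material is S0 − S − (P − P0), which here is 50 − 0 − 50, or zero within your error.

6. Write both the net gain and the total on the batch sheet. The 50 µM gain describes what heating achieved, whereas the students will need the 62 µM total to calculate how much their extraction recovers.

7. Switch off the block at that 5-hour check and cool the remaining tubes. Pool their contents so that every group starts with the same material, label the broth as 62 µM berberine, and portion it out for the practical.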